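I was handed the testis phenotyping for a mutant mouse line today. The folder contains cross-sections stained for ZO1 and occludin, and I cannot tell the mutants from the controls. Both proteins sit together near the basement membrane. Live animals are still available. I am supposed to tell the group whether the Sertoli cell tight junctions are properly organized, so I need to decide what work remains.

What would I see if the junctions were in pieces? Quite possibly these same pictures. The network runs along the tubule wall, and I am looking at it edge-on. Scraps could keep both proteins and stay basal. All I can write so far is that their position is retained.

I need to follow the borders around whole cells. I will tease tubules from fresh testes, clear the interstitium briefly with collagenase and fix them uncut. After permeabilizing and blocking, I will stain for ZO1, adding WT1 to locate Sertoli nuclei. Then I will take confocal stacks from the surface and project just the near junctional layer, so the back wall cannot patch any holes.

I could tear things myself, so controls go through beside the mutants and must show joined outlines. Stage matters too, which means several stretches per mouse.

Fragments confined to mutants would indicate disorganization, though I should check whether germ cell loss might contribute. Connected lines would support gross continuity, leaving subtle defects and leakiness open.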